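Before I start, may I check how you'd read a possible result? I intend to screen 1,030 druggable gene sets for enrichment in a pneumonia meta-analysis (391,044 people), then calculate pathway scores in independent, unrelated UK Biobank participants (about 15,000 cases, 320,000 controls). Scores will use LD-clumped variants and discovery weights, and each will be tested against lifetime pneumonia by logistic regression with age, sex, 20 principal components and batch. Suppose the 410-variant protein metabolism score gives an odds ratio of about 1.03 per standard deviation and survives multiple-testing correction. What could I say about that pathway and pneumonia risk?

With about 15,000 cases and 320,000 controls, the standard error is roughly 0.008 per standard deviation, so an odds ratio of 1.03 lies about 3.5 standard errors from the null. Because pathway selection and weights come from separate participants, discovery overfitting does not explain it.

The score might nevertheless be a proxy for overall genetic risk. Taking a rough genome-wide score effect of 1.05 to 1.10 per standard deviation, the two scores would need to correlate at about 0.3 to 0.6 for that to explain everything. After ancestry adjustment, variants in different regions are nearly independent, so correlation arises mainly from the shared variants themselves. For 410 among many thousands, roughly 0.05 to 0.2 is more plausible. Adjusting for a genome-wide score should therefore trim the association without removing it. Claiming that this pathway outperforms other similarly sized sets would be a further step, requiring matched random sets.

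Gene assignment also limits interpretation. Protein metabolism is a broad category, and its variants may act through neighbouring genes or other functions. That affects the mechanistic explanation, but leaves the association intact.

The result would support saying that common variation in and around protein metabolism genes is associated with lifetime pneumonia in an independent cohort, at about 3% higher odds per standard deviation, with a rough 95% interval of 1.01 to 1.05. This is a modest, probably real signal that justifies following up the pathway. It is too small for useful individual prediction and does not establish that drugs targeting the pathway would prevent pneumonia.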